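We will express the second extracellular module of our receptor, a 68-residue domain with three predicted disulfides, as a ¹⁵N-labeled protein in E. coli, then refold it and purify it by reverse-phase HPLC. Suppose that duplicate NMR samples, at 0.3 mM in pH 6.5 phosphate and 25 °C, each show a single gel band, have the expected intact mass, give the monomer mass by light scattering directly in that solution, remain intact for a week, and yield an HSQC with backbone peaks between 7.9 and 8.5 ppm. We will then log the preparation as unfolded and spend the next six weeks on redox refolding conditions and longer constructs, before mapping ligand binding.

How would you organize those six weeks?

Amide peaks confined to 7.9–8.5 ppm would be good evidence that the domain lacks a stable fold in that tube. Monomeric light scattering in the same solution argues against aggregation hiding a folded population, and the mass and week-long stability dispose of proteolysis. What the spectrum cannot establish is that the preparation itself is defective.

Scrambled disulfides remain plausible, since every fully oxidized isomer has the same mass. Missing flanking residues are possible too. However, a correctly bonded module that needs a metal ion could pass every listed check and give the same collapsed spectrum. Small, disulfide-rich extracellular modules often depend on calcium, which is present at millimolar levels outside cells. Acidic reverse-phase purification would strip it away, and the phosphate buffer supplies none. Without the sequence I cannot say how likely this is, although conserved clusters of aspartate and glutamate would strengthen the suspicion. If it applies, six weeks of calcium-free refolding and longer constructs could keep returning the same spectrum, even from good protein.

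I would spend the first two days exchanging an existing sample into MES or Bis-Tris at pH 6.5, to avoid precipitating calcium phosphate, and recording HSQCs before and after adding calcium chloride up to about 5 mM. New, well-dispersed peaks that collapse with excess EDTA would indicate calcium-dependent folding, and ligand mapping could begin in calcium buffer. If nothing changes, log the preparation as unfolded under the conditions tested and use weeks one to three for the glutathione redox screen, with calcium included because it may also be needed to direct disulfide pairing. Clone the longer constructs meanwhile, refold them in weeks four and five if the short one still fails, and keep week six for labeling the best candidate and recording its spectrum.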